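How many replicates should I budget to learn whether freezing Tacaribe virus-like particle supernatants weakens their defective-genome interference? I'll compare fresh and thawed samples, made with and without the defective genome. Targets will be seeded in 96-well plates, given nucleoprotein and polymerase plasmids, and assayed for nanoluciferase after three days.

The number depends on your effect size, and you're measuring that after an amplification step. An output that is easily driven to its limit shrinks big differences into tiny ones. Platelets can lose half their pulling force and keep their shape, probably because shape needs little motor activity.

Your supplemented targets could look just as unperturbed, probably because the genomes needn't compete for replication proteins. Fresh and frozen samples would both appear to lack interference, and repeats wouldn't remove that bias.

Since those helper plasmids largely mask inhibition, make untransfected targets your main readout. Confirm that their control signal clears background from producers lacking polymerase and decreases on dilution. Then pilot three independent preparations, normalise each sample to an identically stored control, and calculate replicate numbers from the spread of those ratios.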